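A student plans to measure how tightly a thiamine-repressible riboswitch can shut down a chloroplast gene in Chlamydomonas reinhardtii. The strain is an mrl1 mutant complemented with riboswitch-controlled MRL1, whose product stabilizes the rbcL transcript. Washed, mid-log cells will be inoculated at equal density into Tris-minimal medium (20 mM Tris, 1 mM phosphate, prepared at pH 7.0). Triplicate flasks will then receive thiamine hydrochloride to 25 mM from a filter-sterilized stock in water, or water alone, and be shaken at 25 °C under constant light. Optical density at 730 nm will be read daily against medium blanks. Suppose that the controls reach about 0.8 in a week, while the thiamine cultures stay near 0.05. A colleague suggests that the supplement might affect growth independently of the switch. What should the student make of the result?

An optical density of 0.05 against 0.8 looks like tight repression, since cells without Rubisco cannot grow on minimal medium. But if that reading were wrong, what would the water controls and blanks have missed? They never test what the supplement does to the medium, and 25 mM is roughly a thousand times the dose usually needed for these riboswitches.

I first wonder about osmotic stress or toxicity from thiamine itself. The addition contributes roughly 75 mOsm, which might slow growth but is unlikely to stop it. Direct toxicity is harder to exclude, but the salt form worries me more. Thiamine hydrochloride carries an acidic proton with a pKa near 4.8, and the stock is simply made in water.

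Can the medium absorb 25 mM of that acid? Tris has a pKa near 8.1, so at pH 7.0 only about 1.5 mM of the 20 mM remains as free base. Phosphate adds roughly 0.5 mM of capacity. With only about 2 mM of the acid neutralized, I estimate a final pH of roughly 3.7. That is acidic enough to severely inhibit or stop Chlamydomonas growth, whatever MRL1 is doing. The water controls would stay near neutral and grow normally.

So I think the colleague is right: acidification is the likeliest cause of the arrest, and the result says nothing about how tightly the switch closes. The student should measure the pH of the supplemented medium, then repeat with roughly 10 to 25 µM thiamine within a dose series, confirming pH 7.0 after addition. A wild-type or constitutively complemented strain should grow normally at the same doses, and acetate should rescue the repressed strain in dim light or darkness. To measure tightness itself, I would compare rbcL transcript and Rubisco protein with the uncomplemented mrl1 mutant, since growth can stop before expression reaches zero.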